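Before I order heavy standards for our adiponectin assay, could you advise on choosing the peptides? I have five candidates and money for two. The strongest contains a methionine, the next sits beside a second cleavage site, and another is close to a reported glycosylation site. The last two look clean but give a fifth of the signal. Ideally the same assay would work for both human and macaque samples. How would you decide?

I'd choose the two clean peptides, provided they're conserved in macaque. Adiponectin circulates at µg/mL levels, so a fifth of the signal will probably be enough, and reproducibility matters more than intensity.

Before ordering, align the human sequence with that of your macaque species, including the flanking residues, since these affect cleavage. Check that each peptide is unique in both proteomes and free of common variants. Favour the globular domain, because the collagen-like region carries hydroxylated prolines and glycosylated lysines.

Then digest plasma from both species in triplicate for 2, 4 and 18 hours, including a low-adiponectin sample. You want signal that plateaus and holds, CVs below 15%, consistent transition ratios and signal-to-noise comfortably above ten. Optimise collision energies first, which may narrow the gap.

If one clean peptide fails, the methionine peptide is my reserve, provided the oxidised fraction stays small and steady. A heavy standard won't correct oxidation that happened before spiking. I'd rank the adjacent cleavage site lower because it can split the signal between products, and use the glycosylation neighbour only if it tracks a clean peptide across donors.

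Should only one good candidate be conserved, quantify with it in both species and use the second to confirm the human results. Order both with labelled C-terminal lysine or arginine, quantified by amino acid analysis.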